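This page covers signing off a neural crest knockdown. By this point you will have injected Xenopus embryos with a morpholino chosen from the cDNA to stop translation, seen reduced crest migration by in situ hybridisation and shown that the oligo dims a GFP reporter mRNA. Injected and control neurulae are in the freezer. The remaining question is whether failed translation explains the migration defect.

Check splicing by RT-PCR before signing off, because an intronless reporter cannot reveal splice blocking.

1. Locate the target among the gene's exons to position your primers. Straddling a junction can trap the intron with just a dozen or so contiguous matches, though evidence is limited. Binding within an internal exon, even over the start codon, can remove that exon.
2. Amplify from the neighbouring exons, using DNase-treated RNA at the phenotyping dose, to catch both longer and shorter products.
3. Compare with control siblings and no-reverse-transcriptase reactions, then sequence, since size alone can mislead.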